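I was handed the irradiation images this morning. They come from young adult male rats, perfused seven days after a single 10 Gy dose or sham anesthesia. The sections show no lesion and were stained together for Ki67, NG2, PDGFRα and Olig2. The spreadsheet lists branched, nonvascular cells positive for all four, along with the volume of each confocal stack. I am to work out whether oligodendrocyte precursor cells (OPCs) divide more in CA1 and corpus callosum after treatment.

My first question is whether anything besides an OPC could have entered this count. Microglia divide much more a week after this dose, usually keep their branches, and can label for NG2 even in intact tissue. Had the cells been chosen on NG2 and Ki67 alone, I would need Iba1 in the same sections to remove microglia before calling the rest OPCs.

But every cell in this spreadsheet also had to express PDGFRα and Olig2. That combination already excludes microglia, however many are dividing nearby. There is no reason to restain or apply a correction, so I will use the counts as they stand.

For each rat and region, I will divide the number of cells by the sampled volume to get dividing OPCs per cubic millimeter. Then I will compare irradiated rats with their age-matched shams, treating the animal as the unit and giving fold changes with confidence intervals. I will describe the result as OPC proliferation, since Ki67 does not show whether the population grew or made new oligodendrocytes.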